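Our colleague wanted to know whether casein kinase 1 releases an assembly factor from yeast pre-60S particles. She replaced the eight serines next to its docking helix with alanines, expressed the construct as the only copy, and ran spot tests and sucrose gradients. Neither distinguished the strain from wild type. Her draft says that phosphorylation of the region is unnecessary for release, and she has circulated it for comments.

That conclusion needs more than this strain. Serines beside a docking helix may support binding, so eight substitutions could abolish the release signal while loosening the factor enough to make the signal unnecessary. A mutant with fewer changes could be badly stuck.

She should choose a core using conservation, mapped sites and the three-residue spacing favoured by this kinase. In one round, she should make alanine versions of the core, overlapping pairs within it, the core with one adjacent serine, and the leftover serines, plus a glutamate version of the core. These belong on the same plates and gradients as wild type and her existing strain.

The most strongly retained variant deserves the follow-up, including a check for stalled rRNA processing. If her original mutant is healthier despite being a poorer substrate for purified kinase, bypass becomes likely. Easier salt extraction or continued release after kinase depletion would support it.

How often this happens is unknown, and the binding explanation remains inferred. For now, her draft can say only that cells tolerate the eight substitutions.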